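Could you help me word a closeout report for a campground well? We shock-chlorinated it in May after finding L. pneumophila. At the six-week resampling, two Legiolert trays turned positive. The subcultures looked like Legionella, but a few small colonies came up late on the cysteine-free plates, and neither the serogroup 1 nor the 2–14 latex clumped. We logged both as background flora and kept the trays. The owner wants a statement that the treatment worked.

Most people would restreak on cysteine-free agar, see growth again, and sign off. However, some L. pneumophila keep growing weakly without cysteine and are also missed by both latex reagents. How common they are is unknown, so hold the statement and relabel both results "presumptive L. pneumophila, identification pending."

Spin 1 mL of fluid from a positive tray well at 13,000 × g for two minutes. Resuspend in 200 µL of water, heat for ten minutes at 95°C, and add 1 µL to a 10 µL mip qPCR. Duplicate MALDI-MS on the colonies also serves, provided at least one score exceeds 2.00. A result of "no identification" decides nothing.

If either method finds L. pneumophila, report it as confirmed after treatment, with the unusual reactions noted. Seek agreement from both if the count exceeds your action level. Identifying a colony is especially useful here, because qPCR alone does not show viability.

If confirmation fails, test the remaining positive wells and any positive dilutions. Write "false positive" in the closeout report only if those also fail.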